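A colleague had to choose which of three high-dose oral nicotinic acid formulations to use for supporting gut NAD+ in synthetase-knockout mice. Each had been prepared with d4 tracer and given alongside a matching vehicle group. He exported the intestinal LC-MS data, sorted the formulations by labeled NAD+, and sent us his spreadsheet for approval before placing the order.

NAD+ in these knockouts can form after BST1 replaces the labeled base of nicotinic acid riboside with the mouse's own nicotinamide. The dose then drives synthesis while its label stays behind, so this ranking could discard the best formulation. Before ordering, he should rank by total NAD+ per tissue mass, taking each dosed mean minus its vehicle mean, with confidence intervals. Labeling then helps explain the route. A mostly unlabeled gain supports exchange if labeled nicotinic acid riboside and unlabeled nicotinamide riboside also rise.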